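Dear student,

When several things produce the same visible result, counting that result exaggerates any one of them. Water laboratories meet this when they use disinfectant to select for mycobacteria. Where other microbes abound, their survivors may form most of the colonies, and the wrong building looks worst. Each sample needs some of its colonies identified and its own correction.

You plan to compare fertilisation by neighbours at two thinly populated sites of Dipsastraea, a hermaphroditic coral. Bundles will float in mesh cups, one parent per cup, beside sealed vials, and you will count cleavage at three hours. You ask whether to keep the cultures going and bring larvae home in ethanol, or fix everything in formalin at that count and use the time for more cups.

Your count, too, accepts every success regardless of origin, so any unwanted route will raise it. The cups are your plates, and eggs fertilised by their parent's sperm would be your unwanted colonies. A site whose corals self readily could appear better supplied with mates.

In the related Platygyra, low fertilisation can be wholly selfed despite blank controls, and selfing can emerge after the usual count, probably because gametes age. For your coral this is only a suspicion, which offspring genotypes alone can settle.

So keep the cultures. Recount cups and vials at six hours, separate embryos by four cells, and rear them to larvae. Genotype these with their mothers and gravid neighbours, allowing selfing in the paternity analysis. Then multiply each site's fertilisation by its own outcrossed share.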